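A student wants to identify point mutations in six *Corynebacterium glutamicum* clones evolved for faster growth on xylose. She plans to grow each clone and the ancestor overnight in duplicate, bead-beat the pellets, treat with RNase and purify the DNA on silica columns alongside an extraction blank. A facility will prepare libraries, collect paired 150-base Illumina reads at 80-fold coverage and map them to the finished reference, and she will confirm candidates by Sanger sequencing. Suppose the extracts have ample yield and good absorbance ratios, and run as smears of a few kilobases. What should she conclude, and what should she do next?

A smear of a few kilobases is the expected result of bead-beating. The force needed to break the tough envelope of *Corynebacterium* also shears its chromosome. That would matter for long-read sequencing, but libraries for paired 150-base reads use inserts of a few hundred bases, so the DNA will be fragmented further anyway. Mechanical breakage is close enough to random that it should leave no systematic gaps, and these fragments are also long enough to template ordinary PCR for Sanger sequencing.

Nuclease damage could also produce a smear, but serious degradation would tend to push the material down toward a few hundred bases. Residual RNA could inflate the apparent yield, although RNase treatment and the size of the smear make that unlikely, and facilities normally quantify DNA by fluorescence on receipt. The columns can carry over guanidine salts that inhibit library enzymes, but good absorbance ratios argue against much of that. Reagent contamination is covered by the blank and would contribute very little beside abundant DNA from a pure culture.

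Vigorous shearing may introduce some oxidative base damage, which can appear as false substitutions. Such errors should be scattered among a few reads, whereas a true mutation in a clone should appear in nearly all of the roughly 80 reads at that position. Sequencing the ancestor removes pre-existing differences from the reference, and Sanger confirmation provides an independent check. Short reads may miss some rearrangements or changes within repeats, but that limit is unrelated to the extraction and has little bearing on a search for point mutations.

She can conclude with good confidence that the extracts are fit for their purpose. She should submit them as they are, compare each clone with the ancestor, and confirm the candidates as planned.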